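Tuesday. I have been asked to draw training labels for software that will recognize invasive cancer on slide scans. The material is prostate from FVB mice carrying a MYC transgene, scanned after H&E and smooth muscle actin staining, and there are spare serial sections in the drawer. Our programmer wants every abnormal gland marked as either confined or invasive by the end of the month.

What would the software learn if I labeled by actin? It would call confined cribriform glands cancer, because they often shed almost all their muscle while keeping basal cells. I need p63 on those spares. I will mark definite invasion only where glands infiltrate and p63 is entirely gone, checked on a second level with benign glands staining properly. Tiny buds leaving cribriform glands get their own label. I mustn't skip those with quiet nuclei, since microinvasion looks less atypical than the intraepithelial neoplasia that precedes it.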